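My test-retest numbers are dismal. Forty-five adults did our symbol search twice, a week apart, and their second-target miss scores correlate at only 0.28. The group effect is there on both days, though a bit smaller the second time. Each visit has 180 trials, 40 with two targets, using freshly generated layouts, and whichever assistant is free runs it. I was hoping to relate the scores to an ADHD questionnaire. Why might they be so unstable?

Most likely you have too few trials. Forty two-target trials leave roughly 7 to 8 points of sampling error per person, and subtracting a single-target baseline adds more. Group effects survive that, but individual rankings often don't.

Check split-half reliability within each visit. If it is also low, blame trial noise, including varying layouts. If it is good, suspect practice or assistant differences, and add a longer warm-up and scripted instructions.

Next time, pilot 150 to 250 two-target trials across sessions, using two matched layout sets shared by everyone, and aim for reliability around 0.7.

For now, average both visits (reliability about 0.44) or use a trial-level mixed model. Treat the ADHD analysis as exploratory, since detecting even an observed correlation of 0.2 takes about 200 people.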